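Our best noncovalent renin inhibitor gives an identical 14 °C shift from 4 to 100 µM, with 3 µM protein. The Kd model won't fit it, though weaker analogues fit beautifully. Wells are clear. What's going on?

My best bet is that the inhibitor dissociates too slowly to re-equilibrate during heating. Once every renin molecule is occupied, extra compound then changes nothing. Tight binding alone wouldn't explain it, because at equilibrium your roughly hundredfold rise in free inhibitor should add several degrees.

The other candidate is a solubility limit of a few micromolar, which can leave wells clear. Spin a 100 µM sample and measure the supernatant by HPLC. If little remains, try more DMSO. Also titrate densely from 0.5 to 6 µM, where two fixed peaks trading size would support stoichiometric binding.

If Tm flattens at one equivalent of measured active renin, anchor a ligand-depletion fit on the ligand-free Tm and first saturated point, since fitting the plateau makes binding look too weak. This empirical fix is unvalidated for renin, so the Kd is provisional. Confirm it by single-cycle SPR with a long dissociation, or an activity assay with subnanomolar renin, preincubation until potency stops changing, and a Morrison fit.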